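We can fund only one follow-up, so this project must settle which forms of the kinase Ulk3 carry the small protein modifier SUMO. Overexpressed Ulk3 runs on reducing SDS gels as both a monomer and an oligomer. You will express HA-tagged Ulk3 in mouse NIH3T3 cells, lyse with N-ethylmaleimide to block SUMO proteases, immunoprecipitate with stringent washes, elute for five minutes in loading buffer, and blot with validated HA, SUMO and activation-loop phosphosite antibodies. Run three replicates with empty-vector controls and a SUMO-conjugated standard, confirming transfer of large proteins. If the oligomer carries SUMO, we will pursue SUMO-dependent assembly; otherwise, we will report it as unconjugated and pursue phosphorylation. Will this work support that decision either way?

The two outcomes need separate scrutiny, because a missing band would redirect the only follow-up. Could SUMO be lost during preparation? N-ethylmaleimide inactivates the cysteine proteases that remove it, and its isopeptide bond survives reducing agent and five minutes in loading buffer. Poor transfer is also being checked, so neither seems a major risk.

Could a positive signal come from another protein? Stringent washes and SDS should remove most passengers, and empty-vector lanes reveal bead background. A reproducible SUMO band matching the HA oligomer would reasonably justify investigating assembly, though it would not prove causation.

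What does a negative mean? Ulk3 is about 53 kDa, so the oligomer is at least 100 kDa and has survived conditions that normally separate subunits. It may well retain tightly packed structure on the membrane. SUMO is only about 3 nm across, while an antibody's binding arm is roughly 4 by 7 nm. If SUMO helps hold the assembly together, it could sit between subunits where that arm cannot reach. The very mechanism being tested could therefore hide its own evidence.

Would that loss be large enough? If one subunit in ten carried SUMO and only a tenth of those were exposed, there would be one detectable SUMO per hundred subunits. The HA band could be strong while the SUMO signal vanished into background. A flexible HA tag or exposed phosphosite says little about access to SUMO, and the conjugated standard shows only that the antibody recognizes accessible SUMO. Three replicates would repeat the same bias.

As designed, the work supports a positive decision but cannot establish that the oligomer is unconjugated. I am confident of that gap, though unsure whether masking will occur. Before choosing phosphorylation on a negative blot, I would excise the oligomer band, denature and digest it thoroughly, and look for SUMO peptides by mass spectrometry, processing the conjugated standard alongside to establish the detection limit.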